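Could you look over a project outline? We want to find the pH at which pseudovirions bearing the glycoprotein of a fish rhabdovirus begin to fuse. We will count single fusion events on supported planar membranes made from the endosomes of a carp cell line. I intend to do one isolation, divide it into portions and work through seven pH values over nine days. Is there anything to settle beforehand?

A rushed experiment could report that your particles bind but cannot fuse at a given pH when the membrane is really at fault. That is the risk if those portions go to −80 °C. Frozen endosomes can form abnormal bilayers that retain docking and lose fusion.

Hold them at 4 °C instead, and make membranes daily. With Lassa pseudovirions, you could expect up to two weeks of use and a loss of about a quarter in fusion permissiveness. Neither that lifetime nor the freezing damage is established for your virus or for carp cells, so monitor your own material.

On the isolation day, confirm that the membranes are smooth and find a pH that gives clear fusion. Repeat that reference in every session, calculate fused over docked particles, and express each test pH relative to that day's reference. Prepare new endosomes if the reference drops by much more than a quarter. Should you need frozen stocks later, first freeze a small sample and compare its membrane appearance and fusion with the unfrozen remainder.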